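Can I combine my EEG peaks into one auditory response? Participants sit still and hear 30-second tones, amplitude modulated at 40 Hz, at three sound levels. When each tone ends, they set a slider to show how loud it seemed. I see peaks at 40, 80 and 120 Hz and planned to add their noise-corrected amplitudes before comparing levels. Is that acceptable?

Your modulation is at 40 Hz, and the slider moves only after the sound has stopped. That makes your plan reasonable.

Adding peaks becomes risky when listeners continuously rate something that cycles roughly once every ten seconds. Their task then keeps time with the stimulus and can contribute harmonics of its own, so those need a control without rating before they count. Nobody can follow a 25-millisecond cycle with a slider, and your listeners are motionless during the analyzed period anyway.

Cut epochs containing whole modulation cycles, leaving out the onset response and the rating period. Average them within each sound level and compute the amplitude spectrum at a frontocentral cluster chosen in advance. At 40, 80 and 120 Hz, subtract the mean amplitude of nearby bins, then add the three corrected values. If your mains supply is 60 Hz, leave out 120 Hz because electrical interference falls there too. Keep the same frequencies for every person and level, and compare the totals with your usual repeated-measures analysis.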